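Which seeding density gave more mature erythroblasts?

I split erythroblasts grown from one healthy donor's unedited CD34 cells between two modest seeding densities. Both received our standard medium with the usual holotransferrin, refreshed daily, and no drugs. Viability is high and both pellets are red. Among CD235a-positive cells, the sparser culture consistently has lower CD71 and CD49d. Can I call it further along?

Best answer: Yes. Those markers become doubtful when heme synthesis is defective or cells are loaded with iron, because both can then drop in a culture that is actually less mature. You have healthy, unedited cells in regularly refreshed standard medium, so the normal interpretation applies. Gate on live, single CD235a-positive cells, apply identical CD71 and CD49d gates to both densities, and compare the proportions of late cells across independent cultures. Report that the sparser culture was more mature at harvest. To say that it matures faster, sample several days.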